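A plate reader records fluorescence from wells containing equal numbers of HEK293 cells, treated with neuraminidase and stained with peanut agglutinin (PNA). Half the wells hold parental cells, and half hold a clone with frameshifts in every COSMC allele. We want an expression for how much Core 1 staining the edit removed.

Each reading is background, B, plus binding to Core 1 made by C1GALT1. Using the clone as the blank assumes that this enzyme has stopped. However, COSMC2, once presumed a pseudogene, appears to chaperone it inefficiently, so that subtraction could erase real product.

Obtain B from identically treated C1GALT1-knockout wells instead. Subtracting it from both readings and dividing gives R = (clone − B) / (parent − B). The loss is 1 − R, in lectin binding rather than glycan numbers. Reproducibly positive R probably means Core 1 survives. Since this explanation rests on staining alone, check whether deleting COSMC2 brings R to zero.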